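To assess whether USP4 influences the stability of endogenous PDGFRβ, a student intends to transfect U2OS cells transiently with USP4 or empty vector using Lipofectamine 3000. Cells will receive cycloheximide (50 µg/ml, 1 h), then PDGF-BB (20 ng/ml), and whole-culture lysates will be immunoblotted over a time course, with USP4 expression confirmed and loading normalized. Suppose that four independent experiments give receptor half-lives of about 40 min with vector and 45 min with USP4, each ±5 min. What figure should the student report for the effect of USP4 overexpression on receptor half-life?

A cycloheximide chase read from whole lysates works best in uniformly treated cultures or stable lines, or when the substrate is co-transfected with the enzyme. It assumes that the cells supplying the receptor also carry the perturbation. Here every cell supplies endogenous PDGFRβ, but only transfected cells have extra USP4, and a strong USP4 band does not tell you how many those are.

How poor would transfection have to be to mislead you? Suppose USP4 really doubled the half-life from 40 to 80 minutes. The mixed culture would reach half its starting signal at about 45 minutes only if roughly a fifth of the cells were transfected. U2OS cells transfect readily, and a rough expectation with Lipofectamine 3000 is 50–80%. You would then see about 55–70 minutes, well above the observed value. Dilution probably shrinks any effect somewhat, but is unlikely to conceal a large one. Staining a parallel well for USP4 would confirm the fraction.

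The student should report no detectable effect, with half-lives of 40 ± 5 and 45 ± 5 minutes and an estimated difference of 5 minutes, or about 1.1-fold, in the transfected cultures. If those errors are standard deviations, the unpaired 95% interval is roughly −4 to +14 minutes. That argues against substantial stabilization of the ligand-stimulated receptor while leaving room for a modest effect, and the extra 5 minutes should not be presented as a demonstrated increase.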